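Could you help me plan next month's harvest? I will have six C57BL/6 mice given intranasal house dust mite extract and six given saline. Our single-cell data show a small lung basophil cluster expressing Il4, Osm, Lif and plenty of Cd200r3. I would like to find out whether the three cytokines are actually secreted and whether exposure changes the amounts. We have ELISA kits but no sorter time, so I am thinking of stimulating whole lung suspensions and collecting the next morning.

Most people would see Cd200r3 in that cluster and add the anti-CD200R3 antibody Ba13 overnight. In lung digests, however, 1 µg/mL Ba13 can leave all three cytokines at control levels, making responsive basophils appear inactive. The reason is unknown. Use the anti-FcεRIα antibody MAR-1, and collect the same day.

1. Pilot both antibodies on spare lungs. Findings are mixed across labs, so confirm the difference yourself. Higher doses, immobilization and priming are unproven ways to rescue Ba13.
2. Perfuse and mince the lungs. Digest for 45 minutes at 37°C in supplemented DMEM containing 1.6 mg/mL collagenase IV and 100 µg/mL DNase I, passing the tissue through an 18-gauge needle at 30 minutes.
3. Filter at 70 µm, lyse red cells and put one million cells in each well of a 96-well plate, in 200 µL of DMEM with serum. Even your saline group should need no IL-3 priming or IgE loading.
4. Add MAR-1 at 1 µg/mL. Set up unstimulated and isotype wells for each mouse, because dust mite exposure can raise basal as well as stimulated oncostatin M.
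5. Harvest for ELISA at 3 hours, when spontaneous release is lower and all three cytokines should be elevated. Add separate 24-hour wells only if you care about persistence, and expect the LIF increase to be gone by then.
6. Confirm that IL-4 exceeds isotype. If MAR-1 works while Ba13 stays flat, suspect Ba13 before your cell numbers or kits.
7. Count basophils by flow cytometry, since greater release need not mean more cells. Also check the FcεRIα-positive gate for eosinophils and c-Kit-positive mast cells.

Report the outcome as MAR-1-induced release from lung cells. Neutrophils express Osm too, and MAR-1 binds some Fcγ receptors, so firmly assigning it to basophils will take depletion or purification.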